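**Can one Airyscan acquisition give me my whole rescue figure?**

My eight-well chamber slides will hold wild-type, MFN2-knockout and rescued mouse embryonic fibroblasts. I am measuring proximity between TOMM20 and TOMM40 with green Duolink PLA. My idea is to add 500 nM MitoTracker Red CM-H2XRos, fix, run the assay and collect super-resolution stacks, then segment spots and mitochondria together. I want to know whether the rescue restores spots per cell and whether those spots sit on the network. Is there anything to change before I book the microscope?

**Best answer:** Yes, take your numbers from wells without MitoTracker. That loading can lower PLA spot counts, and you cannot assume sharper optics will recover them. Your lines could also accumulate different amounts of dye if their membrane potentials differ, which might distort the apparent rescue.

For every independent repeat, do the following.

1. Seed each line into matching wells labeled "count" and "locate". Reserve undyed wells for primary omission and, ideally, cells depleted of one PLA target.
2. Put dye in the "locate" wells alone, at 500 nM for 30 minutes while the cells are alive.
3. Use 4% paraformaldehyde followed by 0.1% Triton X-100 on all wells. Block, apply primaries overnight, add PLUS and MINUS probes, ligate and amplify in one batch. Finish with DAPI mountant.
4. In "count" wells, collect stacks spanning entire cells. Make maximum projections, apply the same threshold throughout based on your negative wells, and report spots divided by nuclei.
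5. In "locate" wells, make overlays from single slices, since flattening a stack creates false overlap. These wells will probably show fewer spots and stay out of the graph.
6. Get mitochondrial volume per cell from the "locate" stacks, or area from separate immunofluorescence wells if potential varies among lines. Where content differs, add a graph of mean undyed count over mean content.

The evidence behind this is slim. It gives no correction factor and does not establish a problem with lower doses, other dyes or other detection reagents.

If you really need both measurements in one cell, test all three lines with and without dye. The fraction lost is one minus the stained-to-unstained ratio of spots per cell. Keep imaging identical, because comparing a slice with a projection would mimic a loss. Merge the wells only if losses are alike and minor relative to the rescue effect. A mitochondrial antibody counterstain needs the same test.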